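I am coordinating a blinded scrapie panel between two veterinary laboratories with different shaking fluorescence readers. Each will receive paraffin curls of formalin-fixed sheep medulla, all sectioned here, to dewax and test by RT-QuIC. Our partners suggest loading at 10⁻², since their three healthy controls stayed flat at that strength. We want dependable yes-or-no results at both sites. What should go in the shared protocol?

Three quiet controls cannot rule out sporadic reactions. Concentrated dewaxed brain generally amplifies, but in some laboratories negative tissue gives signal too, for reasons that remain unsettled.

Put sectioning at the top of the protocol. Every block gets two unused blades, one to remove its surface and one to collect curls. Otherwise, seeds transferred during cutting could make both sites agree on a wrong answer.

Before opening the panel, each site should run known positives, some weak, and a few dozen negatives from 10⁻² through 10⁻⁸. Match their processing, including any formic acid. Resection and retest reacting negatives before choosing settings, so that contamination does not push you into needless dilution.

Each site then locks the dilution giving its clearest separation. The first candidate is 10⁻⁴ tissue, a thousandfold dilution of 10% homogenate, though sheep may differ. With reader settings fixed, calculate each sample's average peak across four wells. Require two or more rising wells and an average above the local negative mean plus five standard deviations. The blinded panel then checks those settings independently.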